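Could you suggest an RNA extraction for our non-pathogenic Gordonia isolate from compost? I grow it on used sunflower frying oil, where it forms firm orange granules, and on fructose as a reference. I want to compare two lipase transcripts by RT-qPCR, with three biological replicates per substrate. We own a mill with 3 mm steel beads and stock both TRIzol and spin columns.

Use the columns, and open the cells with concentrated lysozyme. Gordonia's waxy envelope makes the mill tempting, but steel beads usually give either no RNA or damaged RNA, probably through shearing. A large enzyme dose nearly always works.

Collect about 10 mg of wet cells per culture. Wash the oil-grown granules with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl, and drain every pellet completely.

The decisive step is a full hour at 37 °C in 100 µL of 40 mg/mL lysozyme, with no detergent. A brief digestion at an ordinary dose can fail. Next, add the kit's lysis buffer and complete its protocol. Leave the TRIzol on the shelf, since it is unlikely to give intact RNA even from digested cells.

Treat with DNase, include controls lacking reverse transcriptase, and look for sharp 23S and 16S bands. Experience with this procedure comes from one laboratory and one kit, so try yours on both substrates first, and grow at least one spare flask for each.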